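Detergent extraction is meant to show whether a protein associates with membrane rafts. Cold extraction, however, leaves weakly and strongly associated protein equally insoluble. A mutant's defect can stay invisible until the temperature is raised to around 20°C.

RNA staining in conditional knockout mice can be similarly forgiving. A brain region may stain almost normally although many neurons have lost the receptor, probably because positive cells cover for negative ones. Neither method reliably distinguishes partly working from intact.

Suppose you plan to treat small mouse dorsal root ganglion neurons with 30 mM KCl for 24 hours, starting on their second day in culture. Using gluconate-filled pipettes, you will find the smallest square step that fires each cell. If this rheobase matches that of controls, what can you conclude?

A single onset spike is another lenient criterion. The step is your cold extraction, and reduced sodium current your weakened association. You could report no detected change in step rheobase, but claiming normal excitability would overlook a loss that ramps reveal. They probably succeed because they inactivate sodium channels, so include them as follows.

1. Within an hour of washout, hold each cell at −60 mV.
2. Apply 1 s ramps, adding 10 pA per sweep until it fires reliably or you reach 1 nA.
3. Find step rheobase, then count spikes during 1 s steps at one to four times that current.
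4. Compare ramp rheobase and the fraction responding, keeping cells that fire only to steps as censored at 1 nA.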